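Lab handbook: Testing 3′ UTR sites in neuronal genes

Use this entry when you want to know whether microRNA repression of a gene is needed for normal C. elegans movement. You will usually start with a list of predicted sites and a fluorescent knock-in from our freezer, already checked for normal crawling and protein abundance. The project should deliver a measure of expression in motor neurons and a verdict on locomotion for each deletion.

Deleting a repressive site raises protein levels, and movement changes only if total activity passes a threshold. A slightly weakened fusion can pass our freezer checks yet stay under that threshold when overexpressed, giving bright worms that crawl normally.

1. Inject both the knock-in and untagged N2 to make each edit. This is the essential step, and outcrossing cannot replace it because tag and edit are tightly linked.
2. Delete sites precisely, alone and combined, because they may cover for each other.
3. Image the tagged lines at one stage, in the same neurons. Divide background-subtracted mutant intensity by the parent's to obtain fold derepression.
4. Run RT-qPCR in both backgrounds, since comparing them requires similar mRNA changes.
5. Count body bends in all mutants and both parents. Take the verdict from untagged animals, because their protein has native activity.
6. Retest apparently silent deletions without a parallel repressor, against that mutant alone, because backup repression can conceal a role.

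We do not know how many fusions are affected. Approve one for behavioral work only when a moderate allele acts alike in both backgrounds, as severe alleles can overwhelm the difference.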